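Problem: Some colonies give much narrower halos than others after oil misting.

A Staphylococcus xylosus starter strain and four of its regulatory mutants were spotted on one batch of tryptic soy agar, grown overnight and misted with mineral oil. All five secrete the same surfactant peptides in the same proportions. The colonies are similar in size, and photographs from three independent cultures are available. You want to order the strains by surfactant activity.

The usual approach is to rank halo widths, which can underrate a strain whose surfactant stays near the colony. When strains make different molecules, that risk calls for also testing how drops of colony extract spread on Parafilm. Your strains secrete the same peptide mixture, so none has the advantage of a more mobile product.

Go ahead with the halos. Measure from the colony edge to the halo edge, average the three cultures for each strain, and rank the means. Treat differences within replicate error as ties, and read clearly narrower halos as lower activity.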